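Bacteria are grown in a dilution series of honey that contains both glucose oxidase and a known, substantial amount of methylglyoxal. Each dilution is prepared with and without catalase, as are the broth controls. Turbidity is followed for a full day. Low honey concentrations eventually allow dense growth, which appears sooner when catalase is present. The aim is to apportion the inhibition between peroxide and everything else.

Since final densities converge, measure delay: time to 10% of untreated maximum turbidity, minus the corresponding broth time.

Suppose delays add, giving D = H + M + O for peroxide, methylglyoxal and other factors. Catalase removes H but can also remove a portion R of M. The observed shortening is then P = H + R, so P alone can overstate peroxide.

Obtain R from catalase's shortening of the delay in equally diluted, methylglyoxal-matched artificial honey. Report H/D as roughly (P − R)/D to P/D. These assumptions are unvalidated, so check against measured peroxide production.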